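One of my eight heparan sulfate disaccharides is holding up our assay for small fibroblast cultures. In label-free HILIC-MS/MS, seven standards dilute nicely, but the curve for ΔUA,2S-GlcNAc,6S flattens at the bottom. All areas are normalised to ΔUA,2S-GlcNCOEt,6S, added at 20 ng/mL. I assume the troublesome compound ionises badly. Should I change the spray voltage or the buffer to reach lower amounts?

Leave both alone for now. Weak ionisation reduces a slope, whereas a plateau suggests added signal. The first suspect is your internal standard, which differs from this analyte by a single methylene.

Ahead of any calibrants, inject solvent and then the internal standard by itself at 5, 10 and 20 ng/mL, in replicate. If the ΔUA,2S-GlcNAc,6S peak area climbs across that series, the spike is setting your floor. Adopt the lowest concentration that integrates precisely, or try another lot, and recalibrate. Return to source conditions if those injections show nothing.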